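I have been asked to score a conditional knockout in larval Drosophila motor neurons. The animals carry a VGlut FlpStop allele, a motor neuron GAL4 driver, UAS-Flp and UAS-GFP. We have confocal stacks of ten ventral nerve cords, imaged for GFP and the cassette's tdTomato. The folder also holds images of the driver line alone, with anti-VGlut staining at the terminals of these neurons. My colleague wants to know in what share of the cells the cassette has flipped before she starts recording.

Can I simply count red cells? That goes wrong when a UAS reporter sits inside a gene that the target cell keeps switched off. The reporter can then stay dark despite GAL4 and Flp, apparently because it is silenced along with its host. A VGlut insertion in a cholinergic neuron would worry me, and I would want to test it with a broad driver before judging the stock.

Here, though, the host gene is VGlut, and these neurons stain for VGlut. They are glutamatergic and use the very locus that carries the cassette. I have no reason to expect that problem, so the ordinary count will do.

1. I will check that all the stacks were taken with the same settings, and set the red threshold from the background in neighbouring GFP-negative cells.
2. I will mark the motor neuron cell bodies in the green channel with the red channel hidden, so that bright red cells do not steer my selection.
3. I will score each marked cell for tdTomato, stepping through the optical sections to avoid crediting it with signal from a cell above or below.
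4. For each nerve cord, I will divide the number of double-positive cells by the number of GFP-positive cells.
5. I will report the ten fractions with their mean and spread, treating the animal as the replicate.

A working combination usually labels most of the driver's cells, roughly 70 to 95 percent. I will describe the figure as a lower bound on inversion, as usual, since a recently flipped cell may not yet have made enough tdTomato to see. If it comes out low, I will look at the cross, the strength and timing of Flp expression, and the imaging.

This job needs no extra crosses or cell sorting. I can start counting today.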